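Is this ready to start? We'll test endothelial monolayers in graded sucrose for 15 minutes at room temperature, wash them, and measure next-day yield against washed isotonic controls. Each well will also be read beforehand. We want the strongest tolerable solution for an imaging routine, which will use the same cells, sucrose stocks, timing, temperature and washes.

Differences in starting cell number would ordinarily concern me, but your initial readings correct for them.

Using only one agent to apply a stress can mislead, because its own effects get mixed into the result. In endothelium, sucrose can do more damage than NaCl at equal nominal osmolality, making shrinkage look worse than it is. Labs differ on this, so anyone seeking a general volume limit should check both solutes.

That error requires carrying the result over to another solution, or attributing it to volume. You are doing neither, since your test is the very treatment you will use. Any harm particular to sucrose belongs in your answer, and a salt curve couldn't change your choice. Run the sucrose series as written, pick a concentration below where yield begins to drop, and record it as the limit for this imaging routine.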